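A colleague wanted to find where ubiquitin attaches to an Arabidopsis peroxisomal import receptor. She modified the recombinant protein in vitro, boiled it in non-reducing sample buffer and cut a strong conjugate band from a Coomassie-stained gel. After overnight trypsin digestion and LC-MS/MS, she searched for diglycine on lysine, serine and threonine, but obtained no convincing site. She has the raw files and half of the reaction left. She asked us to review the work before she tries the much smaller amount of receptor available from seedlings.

The usual search leaves out cysteine on the assumption that no thioester could outlast boiling and overnight digestion. That assumption is too pessimistic. Identification needs only some of the modified peptide to survive, and a strong band can supply enough. She should search her existing files again with cysteine included, then check her workflow as follows.

1. Incubate a wild-type E2 and its active-site cysteine-to-serine mutant separately with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. These provide a known thioester and oxyester. Prepare controls without ATP.
2. Keep DTT and other thiol reductants out of every step, because they cleave thioesters. Skip iodoacetamide, whose double adduct has the mass of diglycine.
3. Run boiled and unboiled portions side by side, since heat losses vary between labs.
4. Digest the standard and receptor bands alike, overnight with trypsin in 50 mM ammonium bicarbonate. Extract with 50% acetonitrile and 5% formic acid.
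5. Allow a variable 114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four.
6. Accept only sites with an accurate precursor, fragments that exclude neighbouring residues and no counterpart in the control.

The seedling material needs more care, because heat and long, mildly alkaline incubations can still remove ester-linked ubiquitin. She should denature it in SDS at room temperature. If the standards fail, the preparation needs fixing. If they work and the receptor shows nothing, she can try Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C. Its benefit for diglycine is untested, so she should compare both digests on the standards.

Evidence for survival is narrow and recovery is unknown. Even with working standards, she cannot treat an undetected site as absent.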